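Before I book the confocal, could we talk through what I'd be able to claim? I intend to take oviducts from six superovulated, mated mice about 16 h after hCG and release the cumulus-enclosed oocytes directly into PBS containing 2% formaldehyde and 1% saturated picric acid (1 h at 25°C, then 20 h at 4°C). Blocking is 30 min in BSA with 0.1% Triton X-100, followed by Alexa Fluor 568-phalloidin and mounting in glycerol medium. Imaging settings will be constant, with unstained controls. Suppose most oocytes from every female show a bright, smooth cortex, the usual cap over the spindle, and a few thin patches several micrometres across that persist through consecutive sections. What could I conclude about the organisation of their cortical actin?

You could conclude that these oocytes have a polarised cortical F-actin layer, enriched over the spindle and mostly smooth, with a few local regions of lower actin density. Patches several micrometres across are well above the resolution limit, persistence through sections argues against noise, and finding them in all six females makes them reproducible.

Could that long fixation have created the patches? It would have to shrink or strip the cortex locally. But you're releasing the oocytes straight into fixative, formaldehyde gets through expanded cumulus quickly, and the cortex is the first part of the cell it meets. The actin should be stabilised during the first hour, with the cold overnight step mainly adding crosslinks, and Triton only comes afterwards. Damaging shrinkage should also give you a puckered or ragged outline, whereas you're describing a smooth, bright cortex with its cap intact. So I wouldn't put the patches down to fixation.

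Go ahead and book it, and record patch number, width and intensity relative to neighbouring cortex, summarised by female.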